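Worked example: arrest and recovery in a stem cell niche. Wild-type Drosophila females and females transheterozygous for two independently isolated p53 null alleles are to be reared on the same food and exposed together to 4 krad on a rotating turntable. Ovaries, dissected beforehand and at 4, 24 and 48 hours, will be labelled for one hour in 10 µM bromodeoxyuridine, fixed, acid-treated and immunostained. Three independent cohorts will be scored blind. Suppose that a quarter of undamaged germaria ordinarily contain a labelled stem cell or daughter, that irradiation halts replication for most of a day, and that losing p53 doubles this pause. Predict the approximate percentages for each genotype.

I first ask what makes a nucleus stain. The antibody sees bromodeoxyuridine incorporated during the hour of labelling, so it reports any DNA synthesis, including repair. Could repair hide the arrest? At 4 krad, or 40 Gy, I would roughly expect a hundred or so double-strand breaks per cell. Even with several kilobases resynthesized at each, plus many short patches elsewhere, that totals around a megabase at most, spread over hours. An hour of S phase copies tens of megabases or more. Repair might give faint specks, but it should not pass for replication.

Next I wonder whether an unlabelled niche could be empty rather than paused. If the mutants lost their stem cells, the 24-hour value would look the same as prolonged arrest. That would require wholesale loss within a day, which is unlikely because these cells are relatively radioresistant and p53 loss generally reduces early apoptosis. Recovery at 48 hours would also argue against it.

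Genetic background could shift recovery too, but two independently isolated alleles leave most unrelated recessive mutations heterozygous. Remaining differences from the wild-type stock would have to add most of a day to the pause to mimic this effect, which seems unlikely. A genomic rescue would settle the attribution, but the prediction does not depend on it. If p53 made no difference, I would see both genotypes recover together at 24 hours.

I therefore predict, roughly, that wild type will have 25% positive germaria beforehand, 0–5% at 4 hours, 20–25% at 24 hours and 25% at 48 hours. The mutants should have 25% beforehand, 0–5% at 4 hours, still about 0–5% at 24 hours and 20–25% at 48 hours. Both arrest, and the clear separation comes at 24 hours, with the mutants largely caught up a day later.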